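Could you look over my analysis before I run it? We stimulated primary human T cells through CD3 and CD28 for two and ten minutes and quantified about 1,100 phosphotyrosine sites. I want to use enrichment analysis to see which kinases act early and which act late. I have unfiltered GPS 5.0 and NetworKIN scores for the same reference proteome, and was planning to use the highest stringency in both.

I would start NetworKIN at high stringency but GPS at low. Tightening generally separates NetworKIN's substrate sets, whereas GPS 5.0 tyrosine sets grow more alike, even across families. One active kinase could then make several others look enriched. Here is my plan.

1. Keep the known phosphotyrosines in your reference proteome, and handle each predictor separately. They agree too poorly to require consensus.
2. Build low, medium and high stringency sets. For GPS, use false-positive rates of 15%, 9% and 4%.
3. For every kinase pair, divide the shared sites by the sites in either set. Count kinases reaching roughly 0.5 with any partner. This count matters most.
4. Draw those pairs as a network and look for links between families.
5. At high stringency, see whether kinases per site increases with the number of databases listing that site. Well-studied sites may be collecting everyone's best scores, although that explanation is unproven.
6. Choose the least overlapping setting that covers enough of your 1,100 sites. Watch NetworKIN, whose strict cutoffs discard many phosphotyrosines.

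At both time points, report inseparable kinases together.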